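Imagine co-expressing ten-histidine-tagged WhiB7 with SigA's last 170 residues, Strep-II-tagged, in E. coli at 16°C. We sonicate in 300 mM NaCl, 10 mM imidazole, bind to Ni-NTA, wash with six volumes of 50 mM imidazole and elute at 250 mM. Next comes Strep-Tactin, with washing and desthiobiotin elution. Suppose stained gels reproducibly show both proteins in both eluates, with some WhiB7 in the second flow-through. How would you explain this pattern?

Ni-NTA captures the histidine tag on WhiB7, whereas Strep-Tactin captures the tag on the SigA fragment, so each column retains the other protein only if it is carried along. Some SigA might stick to nickel by itself, but that would not explain WhiB7 then surviving the Strep-Tactin wash and eluting specifically with desthiobiotin.

We therefore conclude that WhiB7 forms a stable complex with the last 170 residues of SigA. The first column collects both free and complexed WhiB7, and the second selects the complex. We would attribute the WhiB7 in the second flow-through to an excess over its partner, perhaps with a little dissociation during handling, as is usual in tandem purification.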